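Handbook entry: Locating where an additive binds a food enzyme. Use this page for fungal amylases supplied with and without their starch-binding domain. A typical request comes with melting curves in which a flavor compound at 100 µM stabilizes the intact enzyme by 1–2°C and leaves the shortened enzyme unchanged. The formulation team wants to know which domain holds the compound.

1. Melt both forms in replicate with vehicle, compound, and 100 µM CHAPS in matched solvent, because detergent can also give small, domain-dependent shifts.
2. Subtract each vehicle value and record sign and size. Detergents stabilize some enzymes and destabilize others, and reports conflict, so measure yours.
3. Treat matching patterns as inconclusive, since weak surface sticking could explain both.
4. Titrate the compound by surface plasmon resonance. Name a domain only if binding plateaus with plausible stoichiometry and the constructs agree, because losing a shift does not locate a site.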